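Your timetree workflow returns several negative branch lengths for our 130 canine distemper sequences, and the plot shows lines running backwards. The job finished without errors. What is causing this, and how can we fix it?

Most likely, the ages of closely spaced nodes were estimated or summarised separately, leaving some descendants older than their parents. That draws as a backwards line without triggering an error. Check the log for the dating method, then compare the affected branches with the undated tree. Small negatives on short, poorly supported branches point to the first two causes below, while large ones near particular samples point to the last two.

- If the tree is a BEAST summary, mean or median node heights can cross where clades have low support. Rerun TreeAnnotator on the existing trees with common ancestor heights. You don't need to repeat the analysis.
- If it came from a fast dating method, near-identical sequences may have been forced into an arbitrary branching order. Collapse branches of effectively zero length and redate with temporal constraints enforced, as LSD2 does by default.
- Some dates may conflict with the sequences. Plot root-to-tip distance against date in TempEst and check outliers against the original records. For distemper, look especially for vaccine strains such as Onderstepoort, vaccine-derived cases and passaged isolates, whose recorded dates don't reflect their divergence. Remove those, and enter incomplete dates as ranges.
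- The root may be wrong, or recombinants may be distorting the tree. Rooting by root-to-tip regression, as in TreeTime or TempEst, ignores shared ancestry and can misplace the root. Use a reliable outgroup, or redate in LSD2 or treedater with root search on, so the root and dates are estimated together. Screen the alignment with RDP if outliers remain.

If the regression is still flat or slopes downwards after cleaning, the data may not support a single clock. Date the major lineages separately, or use BEAST with a relaxed clock and a published rate prior for the same gene.

Avoid simply setting the negative lengths to zero, because that shifts the tips away from their sampling dates. If the problem persists, send us the log, date file and both trees so we can trace the affected nodes.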